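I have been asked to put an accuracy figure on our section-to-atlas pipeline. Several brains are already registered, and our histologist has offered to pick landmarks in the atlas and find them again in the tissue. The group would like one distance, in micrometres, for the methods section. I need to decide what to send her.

What would that distance contain? Even a perfect registration would score badly if she clicked two sections too far back. Her error could be several times the software's, though evidence for that ratio is thin and I should measure ours. A second session won't help, since she might choose the same wrong section again.

So I need images where I know the answer. I'll reslice the atlas obliquely at our spacing, add random rotations, shifts and warps borrowed from our registrations, and change the contrast. The saved transforms give me the true mapping G. Running the pipeline untouched, angle search included, gives T.

She'll get that stack unregistered, alongside the real ones, and locate about 20 landmarks without hints. If a is the atlas point, s its true stack location and h her click, then |G(h) − a| is her error, |T(s) − G(s)| is the software's, and |T(h) − a| combines them.

The group will get all three distributions in micrometres, plus each real brain's combined figure. I'll warn them that tear-free synthetic slices flatter the software.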